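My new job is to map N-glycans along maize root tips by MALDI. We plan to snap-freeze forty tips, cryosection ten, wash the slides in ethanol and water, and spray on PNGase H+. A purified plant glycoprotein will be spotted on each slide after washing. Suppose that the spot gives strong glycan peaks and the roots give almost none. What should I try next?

A dead enzyme would be most people's guess, but the digested spot rules that out. What separates spot from root is that the root's target has to sit through washes, with nothing holding it, and then be reached inside dried tissue. Whenever detection comes after such handling, a target can be carried off or shut away, and a control added afterwards reveals neither.

Here the targets are root glycoproteins. Frozen soybean nodule sections can give no N-glycans at all, probably for one of those reasons, although the cause is untested and other labs' results are mixed. In maize it is only a suspicion. Still, I could waste the remaining tips on higher enzyme doses, or wrongly report that roots are poor in glycans.

So I'll try formalin fixation and paraffin embedding, the sensible default for plant N-glycan imaging. The uncut tips can still be used, since freezing before fixation is acceptable. I'll give several 24 hours in 10% formalin, embed them and cut at 7 µm. After dewaxing and rehydration, I'll steam the slides for 30 minutes in citraconic buffer near pH 3 and move them directly to the desiccator. There must be no water exchange, because PNGase H+ works best near pH 2.6. Then I'll image fixed and frozen sections in one session. If preparation is the trouble, xylosylated and core-fucosylated glycans should appear in the fixed ones.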